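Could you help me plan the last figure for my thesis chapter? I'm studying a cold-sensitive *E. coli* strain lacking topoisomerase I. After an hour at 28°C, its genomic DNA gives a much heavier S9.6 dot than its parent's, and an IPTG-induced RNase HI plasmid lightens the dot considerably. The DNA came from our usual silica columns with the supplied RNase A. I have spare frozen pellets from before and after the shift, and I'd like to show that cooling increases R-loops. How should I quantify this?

Use those pellets to establish how much of the dot is hybrid. Your antibody also detects double-stranded RNA, which the supplied RNase A removes inefficiently. In topoisomerase mutants, this material can be plentiful and can diminish when RNase HI is overproduced. Your IPTG result could thus look the same whether the dots contain hybrids, RNA duplexes or a mixture.

Start by extracting the parent, mutant and induced mutant side by side, at both temperatures. Halve the RNase A to help preserve hybrids.

Next, measure three 300 ng portions of each extract into RNase III buffer. Tube A gets no enzyme. Tube B gets about 2 units of RNase III, which degrades double-stranded RNA. Tube C gets the same RNase III plus RNase H. Tubes B and C are the heart of the experiment, so don't omit them for any strain or temperature.

Leave all tubes at 37°C for three hours. Follow with phenol/chloroform and an ethanol precipitation, then apply equal amounts, around half of each, to one membrane and probe as before.

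Look at C before calculating anything. You want next to no signal there. If you see a clear dot, raise the enzyme dose or extend the incubation, because resistant material doesn't qualify as hybrid.

For the figure, plot **B − C** for each extract and compare the change on cooling in mutant and parent. Don't use the parent's dot as everyone's background, as each extract carries its own RNA load. **A − B** estimates that load. I can't predict it for you, since the bacterial evidence is sparse and qualitative.

If cooling raises B − C in the mutant, you have evidence for hybrid accumulation, and a decrease with IPTG now strengthens it. That holds even if A − B is large. Describe the result as a semiquantitative measure of hybrids that withstand extraction, and note that fleeting R-loops could be missed.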